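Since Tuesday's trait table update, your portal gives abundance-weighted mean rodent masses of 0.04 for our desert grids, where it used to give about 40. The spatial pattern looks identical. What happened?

The masses have almost certainly switched from grams to kilograms. A mean of 40 g is 0.04 kg, and dividing every species' mass by 1,000 would leave the spatial pattern identical. I can't see the portal's table or change log from here, so confirm it by looking up one familiar species. A Merriam's kangaroo rat, for example, should be about 40 g and would now read about 0.04.

If so, your results are sound. Multiply by 1,000 or relabel them as kilograms. Dividing an old export by the new one should give 1,000 for every grid, apart from rounding. Any grid that departs from that suggests some species' masses were revised as well.

If the table still shows grams, the conversion is probably happening in the calculation or display, perhaps through a changed units field. Work out one grid by hand, summing count times mass and dividing by total count, and send that example to the portal's maintainers with Tuesday's date.

Export at full precision before converting, since a displayed 0.04 could hide anything from 35 to 45 g. Also check any biomass calculations, size thresholds or time series that combine downloads from before and after the update.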